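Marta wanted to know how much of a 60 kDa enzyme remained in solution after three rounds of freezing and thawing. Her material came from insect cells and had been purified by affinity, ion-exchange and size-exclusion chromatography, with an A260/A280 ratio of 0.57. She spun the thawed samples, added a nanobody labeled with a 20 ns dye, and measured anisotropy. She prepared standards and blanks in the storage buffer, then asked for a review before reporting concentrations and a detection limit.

Calibrate in the same buffer as the samples, as Marta has done. Anisotropy responds to viscosity as well as binding, so any glycerol or sugar must be at the same final concentration in every well. She should hold the probe concentration fixed, dilute samples below saturation, and read their concentrations from the curve. Her detection limit is 3.3σ/slope, where σ is the standard deviation of replicate probe-containing blanks and the slope comes from the low, linear end of the curve.

Had these been crude freeze-thaw lysates, the review would have stopped at sample preparation. DNA and RNA remain in such supernatants even after a hard spin and can slow a long-lifetime probe, so they need digesting before a blank is trusted. Marta's enzyme, however, has passed through three columns, and its absorbance ratio is that of protein essentially free of nucleic acid. Freezing it releases nothing, because there are no cells to break. A nuclease would add an incubation without removing any background. Her procedure is sound, and she can report the values as nanobody-reactive soluble enzyme.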